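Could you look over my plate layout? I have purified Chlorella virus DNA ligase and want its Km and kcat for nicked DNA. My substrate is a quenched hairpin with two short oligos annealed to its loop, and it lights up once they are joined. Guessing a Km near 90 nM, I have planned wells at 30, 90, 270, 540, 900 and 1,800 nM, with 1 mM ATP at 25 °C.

I would move most of those wells downward. Beacon fluorescence can lag at high concentrations, so half your layout might understate the rate and drag both constants low.

1. Run 10, 20, 40, 65, 95, 135, 180 and 225 nM in triplicate. Begin with 1 nM ligase, using less if the dilute wells run out quickly.
2. Keep 300, 600 and 1,200 nM as diagnostics. A limit near 300 nM is only a loosely supported guide, so examine your traces and cut safely below any delayed rise or declining rate.
3. If rates decline, repeat the whole range with fluorescently end-labelled DNA lacking a quencher, stopping early for a urea gel. Multiply fraction joined by starting concentration. Unless that amount declines too, a fitted Ki would be spurious. High wells that rise promptly and match the gel can stay.
4. Calibrate sealed and nicked hairpins separately, and divide initial slopes by the difference in their fluorescence per nM.
5. Fit Michaelis–Menten to the accepted wells, divide Vmax by enzyme concentration, and list your exclusions.

Your kcat will be extrapolated, so confirm that it changes little without the top accepted point.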